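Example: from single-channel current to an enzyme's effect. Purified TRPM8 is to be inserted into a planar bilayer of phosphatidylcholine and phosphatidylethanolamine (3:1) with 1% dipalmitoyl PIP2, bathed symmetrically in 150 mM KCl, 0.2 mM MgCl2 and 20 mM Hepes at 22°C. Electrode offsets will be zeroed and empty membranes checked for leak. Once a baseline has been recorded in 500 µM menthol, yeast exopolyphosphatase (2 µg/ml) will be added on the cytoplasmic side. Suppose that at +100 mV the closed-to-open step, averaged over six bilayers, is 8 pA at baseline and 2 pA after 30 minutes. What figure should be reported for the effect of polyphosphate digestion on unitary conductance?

The closed-to-open step measures the current through one open pore, which is its conductance multiplied by the driving force. With symmetrical solutions and zeroed electrodes, the reversal potential is zero and the driving force is 100 mV. Steady leak shifts both levels equally and cancels. The phosphate released from channel-associated polymer is far too little to create a meaningful gradient against 150 mM KCl. If digestion had no effect on the pore, the step should stay near 8 pA, even if openings became rarer.

Spontaneous deterioration over half an hour is one alternative. However, rundown usually appears as fewer openings or the complete loss of a channel, and neither reduces the size of the remaining steps. To explain this result, ageing would have to leave channels gating at a quarter of their original amplitude across six bilayers. That is unlikely, particularly with saturated PIP2 incorporated in the membrane. A time-matched recording with enzyme buffer or inactive enzyme would strengthen the attribution, but there is no good reason to discount the figure for rundown.

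Filtering could also shrink the apparent step if digestion made openings very brief. A fourfold reduction would require most openings to be shorter than the filter's rise time, producing spikes of variable height instead of a distinct open level. Steps measured between resolved, flat levels are not subject to that error, and nothing given suggests otherwise.

The conductance is therefore 8 pA divided by 100 mV, or 80 pS, at baseline, and 20 pS after treatment. The figure to report is a 75% reduction, or 60 pS, in unitary chord conductance at +100 mV after 30 minutes of exopolyphosphatase, most reasonably attributed to polyphosphate digestion. It applies at that voltage, and any change in open probability should be reported separately.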